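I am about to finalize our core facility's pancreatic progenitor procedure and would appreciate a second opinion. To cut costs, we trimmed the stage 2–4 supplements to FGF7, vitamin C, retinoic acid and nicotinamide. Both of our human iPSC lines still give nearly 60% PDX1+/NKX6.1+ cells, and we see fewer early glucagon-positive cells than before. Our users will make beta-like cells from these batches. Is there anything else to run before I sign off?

Hold off until you have endocrine results. Your cheaper recipe contains nothing to block BMP, and under those conditions the very cells you count as progenitors can express intestinal genes and yield almost no C-peptide. Having fewer early glucagon cells does not show that they are better.

1. Add CDX2 to the stage 4 PDX1/NKX6.1 panel, setting negative gates on definitive endoderm.
2. Plot CDX2 against NKX6.1 and report the percentage of PDX1+/NKX6.1+ cells that are CDX2+. This is the key addition, since searching the PDX1-negative fraction for contaminants would miss them.
3. Where co-expression is substantial, try Noggin at 50 ng/mL for all of stages 2–4. Watch each line's progenitor numbers, which stage 2 exposure can reduce.
4. Put the old, trimmed and Noggin recipes through one induction. Read NEUROD1 and NKX2.2 after roughly three days, then approve on C-peptide/NKX6.1.

You may be tempted to economize with 100 nM LDN193189 in stage 2 only. Expect similarly low CDX2 but fewer beta-like cells than with continuous Noggin. This has been examined in few lines, so let step 4 settle it for yours.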